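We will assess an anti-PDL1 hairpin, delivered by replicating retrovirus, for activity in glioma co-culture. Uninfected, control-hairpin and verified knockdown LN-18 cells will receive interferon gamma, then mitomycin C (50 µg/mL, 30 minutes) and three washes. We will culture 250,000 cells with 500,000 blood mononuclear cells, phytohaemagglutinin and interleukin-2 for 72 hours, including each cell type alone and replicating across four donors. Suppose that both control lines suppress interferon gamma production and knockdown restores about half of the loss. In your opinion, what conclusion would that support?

I'll follow the interferon gamma, since we both add it and measure it. The priming dose could carry over, but three washes, each leaving roughly a few percent, should dilute it at least ten-thousandfold. Any later release from the cells would appear in the glioma-only wells. New cytokine comes from the stimulated blood cells, and some will be bound and consumed by LN-18. To mimic rescue, though, knockdown cells would have to consume much less than both controls. With equal seeding and growth arrested, I see little reason to expect that.

Next I wonder whether mitomycin leaking from the glioma cells could reduce production at its source. That could contribute to the overall suppression, but all three lines get the same exposure and washes. It would not readily explain recovery with just one hairpin.

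Then there is the virus, because mitomycin stops division without necessarily stopping virion release, and activated T cells can be infected. Could the hairpin be acting in them? It would need to reach a substantial fraction, integrate and deplete existing PD-L1 within 72 hours. The T cells take roughly a day or two to start dividing, and murine retroviral vectors generally spread poorly in primary human lymphocytes, so I expect little contribution. The control-hairpin line also covers general effects of virus exposure, and it suppresses just as uninfected cells do.

I would conclude that the delivered hairpin is functionally active: lowering PD-L1 in LN-18 cells partly relieves their suppression of interferon gamma production by stimulated blood cells. The remaining loss could reflect residual PD-L1, other suppressive pathways or cytokine consumption, so I wouldn't say that PD-L1 accounts for exactly half. The result supports activity in this mitogen-driven co-culture, while tumour-specific killing and efficacy in vivo remain separate questions.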